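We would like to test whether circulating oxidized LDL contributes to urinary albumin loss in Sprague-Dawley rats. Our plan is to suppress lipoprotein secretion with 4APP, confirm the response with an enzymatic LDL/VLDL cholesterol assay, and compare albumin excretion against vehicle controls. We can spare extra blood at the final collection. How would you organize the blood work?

Use that blood to measure oxidized LDL itself. In wild-type C57BL/6 mice, 4APP halves LDL/VLDL cholesterol, yet isolated LDL shows nearly doubled oxidation per unit of protein, apparently preserving the total. Whether rats behave likewise isn't established.

I would first try an apoB-capture, E06-detection assay for oxidized phospholipids. Run equal volumes of antioxidant-protected plasma from both groups at one dilution in the linear range, reporting signal per milliliter. Should it decline clearly less than cholesterol, cholesterol is overstating the removal. Interpret the albumin results with that comparison in hand.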